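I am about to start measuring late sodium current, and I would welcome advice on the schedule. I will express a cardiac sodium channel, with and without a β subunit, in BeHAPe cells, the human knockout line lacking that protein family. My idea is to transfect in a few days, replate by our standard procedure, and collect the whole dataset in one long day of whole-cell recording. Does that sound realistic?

Move the date back and book several days. If your standard procedure resuspends cells in fresh medium, your BeHAPe cells will bleb and you will be unable to record from them. Conditioned medium preserves a smooth membrane, and a current as small as yours demands a tight seal.

Today, seed a spare dish of the line in IMDM with 10% fetal calf serum. Once it is confluent, wait a full week, then filter the medium at 0.22 µm and keep it at 4 °C. From the first wash to the final plating, use that batch. Do so for the β-subunit group too, as it can still bleb.

Go easy with the pipette, because shear is quite likely an additional trigger. One reasonable option is to lift with Versene a day after transfection, wash, resuspend, strain through 10 µm mesh, and patch smooth cells the next day.

This line gives modest yields at its best. Postpone the transfection until the medium is ready, and collect the dataset in small batches.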